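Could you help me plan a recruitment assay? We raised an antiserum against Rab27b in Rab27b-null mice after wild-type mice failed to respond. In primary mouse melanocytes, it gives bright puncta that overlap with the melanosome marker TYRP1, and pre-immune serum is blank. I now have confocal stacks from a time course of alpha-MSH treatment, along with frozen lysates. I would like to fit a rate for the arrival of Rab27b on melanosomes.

Before fitting a rate, establish whose arrival you are measuring. Melanocytes carry abundant Rab27a on their melanosomes. Your immunized mice expressed Rab27a too, but tolerance does not reliably prevent antibodies against a paralog. If Rab27b is scarce, Rab27a could supply all the puncta, with the same TYRP1 overlap and blank pre-immune control.

1. Start with abundance. Blot 25 µg of your treated and untreated lysates beside platelets, which contain both proteins. Probe for each, including about 2–8 ng of purified standards, adjusted to bracket your signals.
2. Assign the serum's bands by seeing which disappear from platelets lacking each protein.
3. Stain wild-type, Rab27b-null and Rab27a-null melanocytes identically, with and without hormone. Puncta surviving Rab27b loss are not Rab27b, and disappearance with Rab27a identifies their source. Blots alone cannot settle this for fixed cells.
4. If the serum cross-reacts, adsorb it against purified Rab27a and retest. If Rab27b is undetectable, choose cells that express it.

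Fit the time course once the signal proves to depend on Rab27b. For now, you can say only that the serum labels melanosomes.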